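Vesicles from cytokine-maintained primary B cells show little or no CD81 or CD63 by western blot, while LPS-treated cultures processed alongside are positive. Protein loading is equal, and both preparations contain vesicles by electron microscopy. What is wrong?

Probably nothing is wrong, but blot for CD9, non-reduced. Vesicle tetraspanins depend on the stimulus: mouse B cells kept in IL-4 alone can release CD9-positive vesicles with little detectable CD81 or CD63. Other cytokines or species may differ. Activation also increases release, and your LPS samples show that the isolation and antibodies work.

Equal protein doesn't mean equal vesicles, because low-yield pellets can be mostly serum protein. Electron microscopy also won't reliably distinguish exosomes from serum vesicles or fragments of dying cells.

Next time, load material from equal numbers of viable cells, record viability, and include lysates and a processed medium blank, since serum can contribute CD9. Probe for TSG101, MHC class II and calnexin too. CD9 above the blank with no calnexin supports a good preparation. Strong TSG101 without CD9 or calnexin suggests tetraspanin-poor vesicles, uniformly weak markers suggest low release, and strong calnexin suggests debris, calling for an earlier harvest. If CD9 is also faint, pool several times more cytokine-only culture.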